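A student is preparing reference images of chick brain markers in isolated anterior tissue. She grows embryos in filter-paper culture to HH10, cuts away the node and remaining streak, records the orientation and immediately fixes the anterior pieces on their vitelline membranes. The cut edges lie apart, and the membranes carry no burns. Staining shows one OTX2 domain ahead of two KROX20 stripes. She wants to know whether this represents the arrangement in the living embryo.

**1. When can surgery make the order of these markers misleading?**

The problem arises when an early neural plate is split by midline excision and then cultured with an open slot and loose confinement. Over the following hours, its halves fold, collide and grow backwards into the gap. This can carry OTX2 behind KROX20 without any change in regional identity.

**2. Could that process have affected her specimens?**

No. Her brains formed in intact embryos, and she fixed them immediately after cutting. The tissue had no time to grow into a gap. Pressing the edges together and burning a close barrier serve to guide healing during further culture, so they would accomplish nothing here.

**3. How should she analyse the images?**

She should align them by the recorded axis, exclude torn brains and read the domains as they lie. OTX2 marks forebrain and midbrain, and the KROX20 stripes mark hindbrain rhombomeres 3 and 5. The images are a valid reference for HH10 order, though they say nothing about development without a node.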